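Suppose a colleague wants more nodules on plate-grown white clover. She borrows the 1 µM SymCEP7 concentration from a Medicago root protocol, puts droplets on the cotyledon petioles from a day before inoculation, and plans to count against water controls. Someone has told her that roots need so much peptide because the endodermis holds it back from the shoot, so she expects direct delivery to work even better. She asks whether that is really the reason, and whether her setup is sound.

The endodermis explanation is a possibility that has not been demonstrated, and she should not choose a dose from it.

What is known is that the two routes need very different concentrations in plate-grown Medicago. Roots gain nodules with 1 µM, started about two days before inoculation. Petioles given that same solution yield fewer nodules, while 100 nM makes no detectable difference and 10 pM to 10 nM yields more, when started by inoculation. Whether a high shoot dose also suppresses clover is an open question, but a reversal in another legume is good reason to dilute.

She already has a working option, since 10 nM on white clover shoots promotes nodulation when dosing begins a day before inoculation. Her schedule can therefore stay.

To find out whether 1 µM is usable too, she should give shoots water, 100 pM, 10 nM or 1 µM, with about 24 plants each, and count at 14 days. If only the low doses promote, she should adopt them, and if 1 µM also promotes, either will do. Without room for that comparison, she should use 10 nM.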